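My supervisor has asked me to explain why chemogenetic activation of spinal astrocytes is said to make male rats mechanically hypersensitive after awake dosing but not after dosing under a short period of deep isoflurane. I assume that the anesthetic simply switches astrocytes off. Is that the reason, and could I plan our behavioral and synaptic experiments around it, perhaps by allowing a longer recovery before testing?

The usual fix is to wait longer after anesthesia, but the hypersensitivity is missing even in fully awake rats. What matters is their state during activation.

My idea that the astrocytes are simply off also goes too far. Under anesthesia, CNO alone weakens C-fiber synapses for hours, and adding low-threshold Aβ stimulation turns that into strengthening. Touch-fiber input therefore sets the direction of the synaptic change. That makes the absence of normal touch and movement the better bet for the missing behavior, although I am reasoning from synapses to the whole animal, and some direct suppression by deep isoflurane remains possible.

I can choose the procedures without settling that point. For behavior, I will give DREADD and control-vector males 3 mg/kg CNO intraperitoneally while awake, let them move freely, and follow von Frey thresholds from baseline over two days. For strengthening in anesthetized recordings, I will pair 3 mg/kg intravenous CNO with five minutes of sciatic stimulation at 50 Hz, using 0.1 ms pulses calibrated to Aβ intensity. I am dropping the plan for a longer recovery.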